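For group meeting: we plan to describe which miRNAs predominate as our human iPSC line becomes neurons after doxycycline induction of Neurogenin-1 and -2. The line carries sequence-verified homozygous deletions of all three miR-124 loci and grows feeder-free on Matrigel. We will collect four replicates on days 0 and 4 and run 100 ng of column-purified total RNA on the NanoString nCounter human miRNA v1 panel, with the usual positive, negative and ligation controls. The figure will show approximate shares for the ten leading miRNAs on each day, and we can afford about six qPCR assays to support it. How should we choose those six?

Our figure makes a claim about shares, so we should ask what could distort one miRNA's abundance relative to another's. The obvious choice would be three risers and three fallers, normalized to a small nuclear RNA. That would confirm direction, but a probe that overcounts tenfold on both days gives a perfectly correct fold change and a badly wrong share.

Could the culture mislead us? Matrigel may contribute a little mouse RNA, but healthy, washed cells should swamp it among the leading species. The deletions are verified, so miR-124 needs no assay, although other miRNAs may fill the space it leaves and we cannot borrow a shortlist from wild-type neurons. By day 4 the cells will be leaving the cycle, and stable miR-302 family members could linger after their transcription falls. That would be real composition, which we want to report. However, the total miRNA pool and any reference RNA may also shift during differentiation, so we should not treat either as a fixed yardstick.

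The concern that survives is sequence-dependent counting efficiency. Each miRNA must be ligated to a tag and hybridized, and the kit controls show that those steps worked without calibrating individual targets. Four replicates will simply reproduce any bias. Because all shares have the same denominator, one heavily overcounted leader would shrink everything else. Ordinary Ct comparisons cannot settle this, since reverse transcription has its own sequence preferences.

We will therefore run the panel first and choose the six miRNAs contributing the largest shares across the two days, covering at least the top two from each. We will measure them in the same RNA as copies per nanogram, against quantified synthetic RNA standards taken through reverse transcription, and compare their ratios with the count ratios. Where they disagree severalfold, we will show the calibrated values and label the remainder as shares of counts. We are fairly confident this tests the figure where it is most vulnerable.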